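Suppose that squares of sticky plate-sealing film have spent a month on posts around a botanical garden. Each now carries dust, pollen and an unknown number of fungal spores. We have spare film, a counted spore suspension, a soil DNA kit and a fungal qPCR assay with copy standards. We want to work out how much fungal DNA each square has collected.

Start with what the instrument sees. If a piece holds N target copies, extraction recovers a fraction r, and a template volume v is taken from an eluate of volume V, the reaction receives N × r × v/V copies. When r approaches zero, a loaded trap looks empty.

Every handling stage multiplies r by another fraction. Soaking in acetone or ethanol, discarding the film and extracting the dried residue requires spores to detach, the residue to transfer, and purification to tolerate dissolved glue. Which stage fails is unknown, but the signal can vanish completely. Breaking the spores while they are still on the film removes the need for that route.

The adhesive must then endure the beads. Microseal 'B' does, while carbon tape breaks into clumps and can yield nothing. The beads must also reach the spores, which leads to this procedure.

1. Trim the film to 3 × 1 cm and make a loose fold that touches only at the edges.
2. Add it to a PowerSoil Pro bead tube with 800 µL of lysis buffer.
3. Run three 45-second cycles at 4.5 m/s, pausing for 15 seconds between them, and chill on ice. Repeat both beating and chilling once.
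4. Purify according to the kit, with V about 36 µL.

Next, fit the standards to Cq = m × log10(copies) + b. Efficiency is 10^(−1/m) − 1, and inverting the line gives recovered copies as 10^((Cq − b)/m) × V/v.

To learn whether film lowers r, hold N fixed. Dry tenfold spore dilutions onto film overnight, and extract identical aliquots without film, plus unused film and reagent blanks. Dividing film copies by no-film copies cancels N, and the result should be near one. Supporting evidence is limited, so take your own lowest consistently amplifying load as the detection limit. Finally, measure several pieces per square, since N can vary across it.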